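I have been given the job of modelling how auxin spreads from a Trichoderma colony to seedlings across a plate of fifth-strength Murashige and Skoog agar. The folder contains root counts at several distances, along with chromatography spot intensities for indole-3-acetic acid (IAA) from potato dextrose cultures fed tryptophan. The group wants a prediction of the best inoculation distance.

My source term would come from rich broth, while the colony sits on dilute medium. There it might release no detectable IAA, even with tryptophan, and still promote branching. Before fitting anything, I need extracts from both media, each with and without 10 mM tryptophan. Position alone can mistake another metabolite for IAA, so I will also require the right colour, a stronger spot with tryptophan, and DR5::GUS reporter activation by the extract. If only broth qualifies, I cannot justify this model without mass spectrometry of agar from actual co-cultures.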